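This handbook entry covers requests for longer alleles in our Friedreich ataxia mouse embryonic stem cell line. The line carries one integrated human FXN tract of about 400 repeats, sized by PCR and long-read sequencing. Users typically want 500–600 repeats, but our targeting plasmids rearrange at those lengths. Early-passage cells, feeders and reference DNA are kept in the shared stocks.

1. **Use wild-type Cas9.** An adjacent double-strand break adds around 100–240 repeats in roughly 3% of clones and leaves most others at their starting length. The gentler nickase works at C9orf72 but may expand nothing here.
2. **Place one guide cut about 15 bp outside the tract.** Try both sides if you can, because position may affect yield.
3. **Electroporate two million cells with 120 pmol Cas9 precomplexed with 230 pmol guide.** No donor or drug is required. Subclone untreated cells to reveal spontaneous changes.
4. **Plate on feeders, move to gelatin on day two, and pick 200–300 colonies on day ten.** Expansions are rare enough for small screens to miss.
5. **Run PCR across the repeat beside parental DNA.** Blank lanes can mean primer-site deletions, so never score them as gains.
6. **Sequence candidates with long reads, including both flanks.** This reveals interruptions, mosaicism and indels. Bank cut but unexpanded siblings as indel controls.
7. **Check your own first-plate yield and adjust the screen.** The expected rate is uncertain, and other groups have had mixed results.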